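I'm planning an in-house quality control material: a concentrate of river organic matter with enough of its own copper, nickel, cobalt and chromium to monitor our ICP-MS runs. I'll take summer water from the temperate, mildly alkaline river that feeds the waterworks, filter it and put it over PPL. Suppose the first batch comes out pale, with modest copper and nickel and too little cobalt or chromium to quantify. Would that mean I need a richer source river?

I should load this same water at pH 2 before looking for another river. A weak extract at natural pH would not show that the source is unsuitable. With temperate river water, acid loading collects around four times as much carbon and cobalt, twice as much copper and nickel, and tens of times as much chromium. Some of that metal probably travels with ligands that the sorbent holds better once they are protonated.

For each portion, I'll adjust 500 mL of 0.7 µm filtrate with trace-metal-grade HCl, apply it to 200 mg of PPL and recover it in about 1 mL of methanol. Replicate portions with and without acid will show whether each element becomes quantifiable. Both sets need matching blanks, or I could mistake background chromium for a better product.

A control material needs measurable metal, and it doesn't matter to me whether the original complexes survive. I'll stay with this river, make the next batch with acid, and write "PPL-extractable metals, pH 2" on the bottle.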